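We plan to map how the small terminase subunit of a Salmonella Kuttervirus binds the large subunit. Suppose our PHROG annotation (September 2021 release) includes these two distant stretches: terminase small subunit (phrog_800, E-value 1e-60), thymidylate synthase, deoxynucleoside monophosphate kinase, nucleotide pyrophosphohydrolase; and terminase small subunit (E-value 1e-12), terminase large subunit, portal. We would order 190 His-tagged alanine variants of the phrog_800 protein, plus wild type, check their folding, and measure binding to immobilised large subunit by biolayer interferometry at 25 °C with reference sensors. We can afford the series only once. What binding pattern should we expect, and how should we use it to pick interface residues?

I would normally expect most alanine variants to bind like wild type, with a cluster of well-folded ones losing affinity. That assumes the phrog_800 protein is the small terminase subunit, but this genome has two candidates, and a phage ordinarily needs only one.

The E-value of 1e-60 seems to favour phrog_800. Yet it only shows that the protein belongs to that family, and says nothing about whether the family was named correctly. A label transferred from one misannotated member would be inherited by every strong match. Meanwhile, 1e-12 is a convincing hit for small terminases, which are short and diverge quickly.

Gene order gives me independent evidence. The weaker hit sits in the classic sequence of small subunit, large subunit and portal. The phrog_800 gene sits with thymidylate synthase, a nucleotide kinase and a pyrophosphohydrolase. As I recall, Kutterviruses carry hypermodified thymidines derived from hydroxymethyluracil, and those neighbours would fit the supply of its precursor. The protein could well be a DNA-modification enzyme, though that specific function is my guess. Could it instead be a displaced small subunit? Phage genes do move, but I would then have to explain away a credible candidate in exactly the expected position.

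If it is the wrong protein, the folding checks would still pass. Reference sensors would remove drift and binding to the sensor surface, but not weak sticking to the immobilised large subunit. Alanine substitutions that changed charge or aggregation could then produce a plausible but false interface.

I therefore expect no specific binding from the phrog_800 series, wild type included, and would not pick residues from it. The risk of wasting the single order is high, so I would redesign it around the gene beside the large subunit, first confirming that this wild-type protein gives reproducible, saturable binding, since terminase subunits can associate weakly. In that series, interface candidates would be the substitutions that weaken binding while preserving folding and oligomeric state.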